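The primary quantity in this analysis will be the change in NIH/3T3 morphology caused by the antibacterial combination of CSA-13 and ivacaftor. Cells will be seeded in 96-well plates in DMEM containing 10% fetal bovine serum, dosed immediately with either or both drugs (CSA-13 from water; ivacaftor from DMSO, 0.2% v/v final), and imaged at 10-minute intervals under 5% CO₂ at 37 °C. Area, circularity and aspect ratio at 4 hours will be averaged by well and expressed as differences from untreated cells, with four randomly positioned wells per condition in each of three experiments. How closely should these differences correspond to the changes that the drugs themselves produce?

Your comparison with untreated cells captures everything added with the drugs, so the first thing to weigh is the DMSO accompanying ivacaftor. At 0.2% it is roughly 28 mM, but it crosses membranes quickly, so any osmotic volume change should be brief relative to four hours. Clear effects on fibroblast adhesion and the cytoskeleton generally need concentrations around a percent or higher. To mislead you, the solvent would have to shift spreading by a sizeable fraction of the drug effect. At this dose in serum-containing medium, any shift is likely to be comparable to or smaller than ordinary well-to-well variation, and would matter only if you were interpreting a very small difference.

The timing also deserves thought. Because you dose at seeding, the cells meet the drugs while rounded and still attaching. By four hours, untreated NIH/3T3 cells should be substantially spread, so a smaller, rounder treated cell may have failed to spread rather than retracted. That is still a real drug effect, and your ten-minute images will show which happened. Differences in seeding time could imitate it, but a few minutes is small against four hours, and random well positions keep that from consistently favouring one condition.

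Finally, serum will bind much of the ivacaftor and probably some CSA-13, lowering their free concentrations. This could make the effects considerably smaller than in serum-free medium, but it is part of the exposure you are testing and does not bias the comparison within it.

The measured differences should therefore correspond closely to the changes the drugs themselves produce in cells attaching and spreading in 10% serum. A 0.2% DMSO group would be a cheap confirmation, especially for subtle changes, but I would expect it to look essentially like the untreated wells and leave your conclusions unchanged.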